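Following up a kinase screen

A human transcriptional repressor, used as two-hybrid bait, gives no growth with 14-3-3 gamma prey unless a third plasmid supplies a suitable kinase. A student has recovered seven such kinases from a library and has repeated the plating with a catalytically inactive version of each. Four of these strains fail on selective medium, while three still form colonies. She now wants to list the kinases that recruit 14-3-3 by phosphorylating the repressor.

All seven remain candidates. Because 14-3-3 proteins bind many kinases, one kinase may both bridge the partners and phosphorylate the bait. If bridging suffices for growth, disabling catalysis changes nothing visible. Record the three as "activity not required in yeast; phosphorylation undetermined", and eliminate only irreproducible hits or those that grow with empty prey.

Check active and inactive kinases for prey binding by co-immunoprecipitation, remembering that binding does not exclude phosphorylation. Then make the deciding comparison. Express the repressor in mammalian cells with active kinase, inactive kinase or empty vector, confirming comparable expression. Immunoprecipitate it and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, measure repressor captured by immobilized recombinant 14-3-3 relative to input.

Advance any kinase whose active form raises both ratios above both controls, beyond replicate variation. Report the rest as "not detected", since the stain can miss a single site. Titrate active and inactive forms of the successful kinases in a transcriptional reporter assay. They remain candidates, and showing direct phosphorylation requires purified proteins.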